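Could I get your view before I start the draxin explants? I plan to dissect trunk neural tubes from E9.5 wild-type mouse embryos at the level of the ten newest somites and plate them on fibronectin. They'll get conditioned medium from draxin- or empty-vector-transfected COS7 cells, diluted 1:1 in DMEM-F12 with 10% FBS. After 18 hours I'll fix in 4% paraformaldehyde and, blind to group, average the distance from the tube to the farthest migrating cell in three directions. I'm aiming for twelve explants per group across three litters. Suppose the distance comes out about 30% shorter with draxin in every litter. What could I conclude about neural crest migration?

Trunk crest cells leave an E9.5 neural tube and crawl over fibronectin, so the front at 18 hours reports how far they have travelled. Both groups share the axial level, serum and COS7 secretions, leaving draxin expression as the difference. I did wonder about relying on the farthest cell, since one stray can stretch a measurement. But you average three directions over twelve explants, blind, and strays wouldn't favour the controls in every litter. A consistent 30% shortfall would be convincing. You could conclude that draxin-conditioned medium inhibits the outward migration of mouse trunk neural crest in culture, which supports draxin acting as a brake on these cells.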